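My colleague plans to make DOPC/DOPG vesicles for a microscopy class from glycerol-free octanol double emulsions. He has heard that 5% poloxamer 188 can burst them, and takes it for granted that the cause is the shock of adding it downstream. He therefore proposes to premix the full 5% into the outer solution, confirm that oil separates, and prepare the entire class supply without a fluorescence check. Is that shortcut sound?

Premixing may not protect them. Shock is only one possible explanation; tension gradients might tear the membrane however the poloxamer arrives. Oil separates from burst vesicles too, and labs get conflicting results at 5%.

Before scaling up, he should premix small batches at 5% and 0.1% w/v, with interior dye and labeled membranes, and count filled oil-free vesicles apart from capped ones. If 5% yields enough, he can keep it. If it alone ruptures, he should move to the complete salt-free 0.1% recipe, adding no poloxamer downstream.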